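A fly geneticist would naturally assume that a shape defect which survives blocking cell death has some other cause. But the blocker, DIAP1, can itself enlarge gut stem cells, for unknown reasons, and larger cells have more convoluted outlines. Size can pass for a persisting defect.

A pathologist might likewise take bacterial material in the colon wall as proof of leakage. Yet healthy African green monkeys, with intact linings, carry as much as some chronically infected macaques, possibly because their immune cells retain it. In both fields, the groups differ in a second trait that moves the score.

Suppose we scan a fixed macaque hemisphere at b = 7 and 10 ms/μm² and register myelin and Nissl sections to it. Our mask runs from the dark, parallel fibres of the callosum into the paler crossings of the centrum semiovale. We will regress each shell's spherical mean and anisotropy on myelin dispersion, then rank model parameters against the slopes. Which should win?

These voxels also differ in two ways at once, and a slope on one trait collects the effects of whatever accompanies it. Myelin density corresponds to cell size or local retention, and lost anisotropy to the convoluted outline or heavy stain. Our dispersed voxels have less myelin, and both traits lower anisotropy.

The outcome depends on a fact peculiar to diffusion. Dispersion leaves the spherical mean, the signal averaged over directions, unchanged, whereas a lower axonal fraction shifts it. Little else separates them. Expect the small shift inherited from density to select extra-axonal space replacing axons, wrongly and with near certainty. The evidence is narrow, so confirm the switch in your own tissue.

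1. Compute area fraction and dispersion for both stains, and inspect their correlations.
2. Regress the signal on all four centred metrics together, with an intercept.
3. Multiply each metric's slopes by its 0.1th to 99.9th percentile range, bootstrap voxels for the covariance, and score the candidates. Myelin dispersion should now map to orientation dispersion.
4. Compare with the single-metric fits, and check that the adjusted dispersion pattern leaves both shells' means effectively unchanged.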